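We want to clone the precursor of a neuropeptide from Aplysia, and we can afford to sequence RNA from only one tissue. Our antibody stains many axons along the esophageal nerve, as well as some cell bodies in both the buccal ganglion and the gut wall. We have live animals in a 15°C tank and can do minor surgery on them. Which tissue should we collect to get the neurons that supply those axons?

An axon separated from its cell body still contains the peptide it has already received. Tying off a nerve therefore leaves both sides stained at first. Transport speed suggests an overnight pileup at the tie, but that may never become visible. What distinguishes the sides is the disappearance of the old peptide, probably as disconnected axons degenerate, and this takes days.

The timing follows from that slower process. Under anesthesia, tie one esophageal nerve tightly with silk, close the wound, and keep the animal at 15°C for 72 hours before fixing. Expect no change after one day and an unreliable picture after two.

The comparison follows too. A difference across the knot could mean either gain or loss, so judge each segment against the untied opposite nerve. If the ganglion side has faded, the cell bodies are mostly peripheral, and the gut is your candidate. If the gut side has faded, choose the ganglion. Confirm by biocytin backfilling with immunostaining before sequencing. The timing rests on little evidence, so if nothing fades, try a longer wait before choosing.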